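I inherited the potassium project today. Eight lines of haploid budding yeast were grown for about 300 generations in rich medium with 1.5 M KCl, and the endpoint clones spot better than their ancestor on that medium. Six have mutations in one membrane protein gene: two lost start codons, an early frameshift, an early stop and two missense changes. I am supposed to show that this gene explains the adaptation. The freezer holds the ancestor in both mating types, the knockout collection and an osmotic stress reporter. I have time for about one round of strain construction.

I will spend that round putting the exact evolved mutations into the ancestor. I'll take one start loss, the early stop and both missense changes, edit each at the native locus, and sequence to confirm that the remaining coding and regulatory DNA is untouched. If I need a marker, my wild-type control gets the same insertion.

Pulling the knockout from the freezer would be quicker, and four of the six mutations look like nulls. But that is only my reading of the sequence. They might leave some protein activity that cells need in KCl, in which case the deletion could be more sensitive than the ancestor and I would wrongly drop the gene. Deletions often agree with such alleles, and there is too little evidence to say how often they reverse. I'll include the knockout as a comparator, beside its own parent.

Next I'll spot tenfold dilutions of the ancestor, each reconstruction and its evolved clone on rich medium with and without 1.5 M KCl. Sorbitol plates or the reporter won't settle anything, since a deletion can match evolved alleles on related readouts while doing the opposite under selection.

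If a reconstruction matches its evolved clone, that allele is sufficient. I'll describe it as equivalent to a deletion only if those two match on KCl as well. A sensitive knockout would neither rule out the gene nor tell me what the mutant proteins do.

Meanwhile I can backcross the evolved clones, which needs no editing. Two resistant spores per tetrad would indicate one locus. I'll sequence resistant and sensitive pools of about twenty spore clones each, looking for a variant near 100% and 0% of reads respectively. Tightly linked variants will follow it, while unlinked passengers should sit near 50%. I'll score the heterozygous diploid too, without taking recessiveness as proof of complete loss.

If the reconstructions fall short, the cross is where I'll look for the other contributors.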